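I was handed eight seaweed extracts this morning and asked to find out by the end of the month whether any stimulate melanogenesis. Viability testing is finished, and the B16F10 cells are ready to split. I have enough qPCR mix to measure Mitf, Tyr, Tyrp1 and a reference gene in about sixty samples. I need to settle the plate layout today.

The standard layout compares extract with vehicle, but it can miss anything that works by enhancing keratinocyte signals, since my cultures contain no keratinocytes. A good response to 20 nM αMSH would falsely reassure me, because only those wells would have received the missing signal.

With so few samples, I'll screen on a background of low αMSH first. I need a pilot titration to find the most I can add without shifting transcripts, tyrosinase or melanin, and I'll center it on 0.2 nM. Each extract then goes in together with that dose for 72 hours. My controls will be solvent, low αMSH and 20 nM αMSH.

I'll calculate 2^(−ΔΔCt) against low αMSH. If that control creeps above solvent, I must lower the dose. Hits get a dose series with and without hormone, to separate potentiators from direct inducers, followed by enzyme and pigment assays. These extracts are brown, so blanks matter. HaCaT co-culture can be my second model.

Support for this design is thin, so the paired follow-up will tell me whether it gained me anything.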